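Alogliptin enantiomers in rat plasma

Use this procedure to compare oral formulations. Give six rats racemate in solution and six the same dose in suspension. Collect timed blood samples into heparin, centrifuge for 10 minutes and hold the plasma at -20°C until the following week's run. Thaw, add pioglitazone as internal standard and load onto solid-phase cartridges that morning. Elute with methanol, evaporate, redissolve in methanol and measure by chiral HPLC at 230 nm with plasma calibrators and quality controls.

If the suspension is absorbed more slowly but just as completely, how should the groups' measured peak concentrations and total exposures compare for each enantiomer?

Your detector responds to anything absorbing at 230 nm, so only retention time distinguishes the enantiomers from each other and from plasma components, metabolites and pioglitazone. Pioglitazone is itself racemic and may give two peaks on a chiral column. An overlap could add apparent alogliptin, or inflate the internal standard and make alogliptin read low. However, drug-free plasma, with and without internal standard, shows what you would see with no alogliptin present, and both retention windows should be empty. Interference large enough to obscure the comparison should also show in your low calibrators. Metabolites would escape those checks, but one would have to be abundant, co-elute and differ between formulations to create a false difference, which is unlikely for a drug cleared largely unchanged.

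Loss during storage could also lower the signal. Alogliptin is a fairly stable molecule whose stereocentre has no easy route to inversion, and these samples see only about a week frozen, one thaw and same-morning extraction. Any modest fractional loss would affect both groups alike and cancel in their ratio. Changing the answer would take substantial loss preferentially in one group, and nothing in this handling suggests that.

You should therefore see a lower, later peak with the suspension and approximately the same total exposure (AUC extrapolated to infinity) for each enantiomer. With roughly linear kinetics, exposure depends on the amount reaching the circulation divided by clearance, while slower absorption spreads that amount over more time. Sample long enough to capture the suspension's tail, since a truncated AUC would understate its exposure. The R and S forms need not match each other, but each should have a suspension-to-solution ratio below one for peak concentration and near one for total exposure.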